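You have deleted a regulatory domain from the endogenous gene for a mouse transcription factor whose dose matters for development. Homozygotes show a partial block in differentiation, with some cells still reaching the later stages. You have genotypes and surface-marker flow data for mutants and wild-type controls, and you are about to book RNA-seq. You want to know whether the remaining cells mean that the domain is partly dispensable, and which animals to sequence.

Do not choose the animals until you have measured the protein. Homozygotes (Δ/Δ) have the normal number of gene copies, but a regulatory deletion can raise protein two- to threefold. The extra molecules, although impaired, may carry cells through a stage that they would fail at normal dosage. A visible block does not rule this out.

1. Obtain a null allele now, because breeding is the slow step. Cross Δ/+ with +/− for equal expected shares of Δ/−, +/−, Δ/+ and +/+ pups. Keep intercrossing Δ/+ for homozygotes. Arrange a complete-loss reference too, using conditional deletion if nulls die.

2. Run intracellular flow cytometry on stage-matched cells with an antibody that binds outside the deletion. From geometric mean fluorescence, compute R = (mutant − null)/(wild type − null). If mRNA rises along with protein, the factor may have lost feedback on its own gene.

3. Use whichever of Δ/Δ and Δ/− has R closest to one for the main flow and RNA-seq comparison with +/+. This choice matters most. Expect it to be Δ/− when homozygotes have about double the normal protein or more. After a slight rise, a single copy may undershoot, so also compare Δ/− with +/−. If protein is unchanged, homozygotes are enough.

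4. Examine development in both mutant genotypes. If Δ/− has less protein and a tighter block while +/− stays nearly normal, that supports compensation in homozygotes. If Δ/− still has excess protein, even its defect may be an underestimate.

5. Before quoting a percentage of the null effect, sort severely affected cells using markers independent of the factor, and compare their global expression or chromatin profiles. Earlier arrest in nulls adds stage differences to the denominator. Report null-only genes separately, as they may reflect stage or retained function.

This advice rests on one factor, for which loss of self-repression was inferred. Some readouts may not respond to dosage, so check abundance and phenotype for each allele.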